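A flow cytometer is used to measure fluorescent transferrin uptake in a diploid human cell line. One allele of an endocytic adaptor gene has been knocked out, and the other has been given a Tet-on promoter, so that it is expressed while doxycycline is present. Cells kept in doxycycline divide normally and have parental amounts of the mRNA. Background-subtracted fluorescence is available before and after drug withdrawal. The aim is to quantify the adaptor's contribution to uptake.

Follow the cells through their history. The parental line has uptake W. Editing removes an allele and replaces native regulation, multiplying uptake by an unknown factor b. With the gene switched on, uptake is therefore

U = bW.

Withdrawal multiplies it by a second factor d, giving

R = dU = bdW.

The on/off comparison yields R/U = d. The factor b cancels, so no amount of replication can recover it. Yet the total effect is

R/W = bd = (U/W) × (R/U).

Using d alone thus assumes that b = 1. If b were one half, half of normal uptake would be gone before the experiment began. Normal division and mRNA do not establish b, which is a property of uptake. It may be near 1 in this line, but only measuring W will tell. The procedure follows from this.

1. Since b could also reflect unrelated changes in the clone, build an add-back by integrating the gene with its native regulatory regions into the edited line.
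2. Measure uptake in parental, edited and add-back cells in the same session, with and without doxycycline, across independent cultures. If the gene is essential, lower the dose only enough to reduce the transcript while largely sparing growth.
3. Take W from the parent in doxycycline. If withdrawal multiplies parental uptake by c, replace R with R/c. Report b, d and bd.
4. Examine b first. If its confidence interval allows only negligible departures from 1, d suffices. If b differs from 1 and the add-back restores uptake, the adaptor matters even when d is near 1. Without rescue, suspect another mutation, a construct effect or a defective add-back.
5. Repeat with an independently edited clone.

Rescue restores copy number and regulation together, so splitting b between them requires a heterozygous knockout. Residual expression also means that a true null may be more impaired than bd indicates.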